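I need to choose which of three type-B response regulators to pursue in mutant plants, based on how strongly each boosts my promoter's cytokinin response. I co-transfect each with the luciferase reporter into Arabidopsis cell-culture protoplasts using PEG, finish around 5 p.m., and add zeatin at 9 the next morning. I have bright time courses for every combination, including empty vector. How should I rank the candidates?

Repeat the assay with transfection and hormone treatment on the same day before you rank anything. Your reporter is expressed all night, and the stored luciferase probably conceals much of what zeatin induces. Type-B regulators can raise that background further, so a strong candidate could end up with a poor fold induction.

Finish washing at 8 a.m., having equalized total DNA with empty vector, and hold the cells near 25°C. At 2 p.m., divide each transfection into at least four mock and four treatment wells. Add D-luciferin to 200 µM and read every 5 minutes. At 3 p.m., add trans-zeatin to 1 µM or mock, then resume immediately for up to 10 hours.

Once you have checked that paired baselines match, integrate the curves after treatment. Rank the regulators by treated area minus mock area, compared with the empty-vector control, and report the treated-to-mock ratio alongside it.

The six-hour rest is supported by only one culture. Test 4, 6 and 8 hours against overnight in yours, and keep whichever best separates treated from mock relative to noise.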